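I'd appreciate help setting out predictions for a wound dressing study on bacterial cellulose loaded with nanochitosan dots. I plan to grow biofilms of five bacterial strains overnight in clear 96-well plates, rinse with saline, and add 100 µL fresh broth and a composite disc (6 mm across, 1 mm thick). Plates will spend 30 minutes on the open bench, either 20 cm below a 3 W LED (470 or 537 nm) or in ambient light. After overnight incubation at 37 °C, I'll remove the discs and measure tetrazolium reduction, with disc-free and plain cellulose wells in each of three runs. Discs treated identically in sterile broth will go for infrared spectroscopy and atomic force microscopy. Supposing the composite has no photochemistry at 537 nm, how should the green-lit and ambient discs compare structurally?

Without photochemistry, I am left asking whether green light could heat or dry the discs. A 3 W LED emits roughly 0.5 W of light, giving perhaps 0.3–3 mW/cm² at 20 cm, depending on beam spread. A 0.28 cm² disc therefore intercepts about 0.1–1 mW, or at most about 2 J over 30 minutes. Even with complete absorption, heat loss through the broth and plate should limit warming to around a degree, which is small beside overnight incubation at 37 °C. If all that energy drove evaporation, it would remove under 1 µL of the 100 µL present. Ordinary bench evaporation could be larger, but affects both groups.

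I also wonder whether blue wavelengths in room light could alter the ambient discs. They supply only some tens of µW/cm², and the green-lit plate on the open bench receives them too, so I see little scope for a difference away from direct sunlight.

I would predict structurally indistinguishable green-lit and ambient discs, with the same infrared band positions and ratios, and the same fibril appearance and roughness within disc-to-disc variation. Both may differ from fresh discs through swelling, dot release and adsorbed broth components, but should do so equally.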